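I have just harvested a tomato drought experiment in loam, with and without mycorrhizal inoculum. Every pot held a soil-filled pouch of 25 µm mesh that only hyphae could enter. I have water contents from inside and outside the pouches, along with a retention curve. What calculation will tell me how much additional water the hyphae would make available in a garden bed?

The usual calculation subtracts inoculated from control pouch moisture, but this can exaggerate the benefit. Drying loam may disconnect from mesh, trapping water that would flow freely in a bed.

Dry saturated, fungus-free cores from the top, with and without mesh at mid-height, logging tensiometers 1.25 cm above and below it. Through your retention curve, match outside moisture to the upper sensor and predict pouch moisture from the lower. Check controls against the mesh prediction, then credit hyphae only with depletion beyond the mesh-free prediction. Few soils have been examined, so use your own.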